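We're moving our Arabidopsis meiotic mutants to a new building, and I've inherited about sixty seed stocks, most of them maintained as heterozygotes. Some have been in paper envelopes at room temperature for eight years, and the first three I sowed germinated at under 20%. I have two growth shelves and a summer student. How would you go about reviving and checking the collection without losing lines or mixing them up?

I'd rescue the lines in batches, oldest and least replaceable first, and never sow more than half of any packet. Germination of 20% is workable, since you only need a few carriers. Have the student give each packet a unique ID, photograph it, and record the allele, background, age and genotyping assay. Reorder anything available from NASC or ABRC, and put the rest in a sealed box with silica gel at 4°C, letting it warm before opening.

Try your method on one plentiful old stock, with fresh wild type alongside. Sterilise gently, with about five minutes in 1% hypochlorite and thorough rinses, then sow on half-strength MS with 1% sucrose. Stratify for three or four days and grow at about 21°C in long days. Leave out antibiotics, which kill weak seedlings and mislead when markers are silenced. Then sow about 50 seeds per line, fifteen lines every week or two, and allow three weeks for stragglers. For failures, try 10 micromolar GA3, though it won't revive dead seed, and then ask the originating lab.

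Genotype eight to twelve seedlings per line for both alleles, with wild-type and water controls. Half the progeny of a selfed heterozygote should be heterozygous, so eight will almost always include one. Keep three heterozygotes per line, making about 180 small pots, and check that your shelves will take that. Where you get a homozygote, keep it long enough to confirm the expected fertility, saving spreads for lines that surprise you. If only a homozygote survives, cross it with wild type in both directions.

To prevent mix-ups, open one packet at a time, use one line per plate, and label pots rather than trays. Sleeve plants before they flower, harvest each separately onto fresh paper, and record its genotype on the tube. Seed takes about three months, so start before the student arrives if you can. Dry it, test germination, and store duplicates in separate places, keeping the original envelopes.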